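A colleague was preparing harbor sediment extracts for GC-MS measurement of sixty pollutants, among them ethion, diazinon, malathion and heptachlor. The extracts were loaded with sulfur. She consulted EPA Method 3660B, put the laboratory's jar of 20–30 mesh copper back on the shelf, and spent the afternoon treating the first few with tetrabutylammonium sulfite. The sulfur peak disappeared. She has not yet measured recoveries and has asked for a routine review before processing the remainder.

The jar says 20–30 mesh, which means coarse granules. The EPA caution about her four pesticides concerns fine powder, and applying it here can understate recovery by tens of percentage points. Granules in the 10–40 mesh range, prepared properly, should return around 85–90% from solvent. Her substitute is more laborious and offers no overall gain in gentleness. On a list this long, sulfite may lose about half of several compounds, which a vanished sulfur peak would never reveal.

I recommend that she try the jar, after confirming that the copper is high purity. She should activate it with concentrated hydrochloric acid and give it nine rinses: three of ultrapure water, then three of methanol, then three of dichloromethane. It goes into the extract about half a teaspoon at a time until a new addition no longer darkens. The vials then spend the night in the refrigerator and receive more copper if darkening continues. Reduced surface area is only the likely reason this is gentle, so she should skip neither the rinses nor the chilling.

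Next she needs triplicate spikes of all sixty targets, since granules do not suit every compound. With internal standard added after cleanup, recovery is the treated analyte-to-standard ratio divided by the untreated ratio, multiplied by 100. Doing the same for sulfite will let her compare 10th percentiles, where differences hidden by the medians emerge. Each treatment needs its own blank for phthalates and adipates. Should the four pesticides drop well short of 80%, she should examine particle size, acid carryover and dose first.

Support for granules is still thin, covering only isooctane standards around 1 ng/µL. She cannot assume the same results with warming, longer storage, another solvent or far lower levels. I would sign off once a spiked harbor extract shows acceptable recovery after native amounts are subtracted, with no sulfur peak at m/z 64 and 256.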